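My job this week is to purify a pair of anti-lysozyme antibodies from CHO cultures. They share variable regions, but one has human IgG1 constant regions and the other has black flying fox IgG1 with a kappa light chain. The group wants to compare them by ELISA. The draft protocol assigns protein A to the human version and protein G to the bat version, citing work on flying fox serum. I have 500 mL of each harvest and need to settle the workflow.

Before splitting these between two resins, I should ask what the citation actually covers. It concerns whole serum, whereas my bat construct is purely IgG1. That subclass, made recombinantly, can be recovered in working form from protein A as well as G. Perhaps other subclasses account for the serum preference, though that remains untested. With an unfamiliar Fc I would compare its CH2–CH3 contact residues with those of human IgG1, but this one is already known to bind.

So both antibodies go on protein A, using separate columns. This also spares the bat version the usual pH 2.7 elution from protein G, which would add a handling difference to the comparison.

1. I will clarify each harvest, reserve a sample and load below capacity, collecting everything that passes through.
2. I will wash in 25 mM Tris, 25 mM NaCl, pH 7.4.
3. I will elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise straight away and buffer-exchange into PBS.
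4. I will track heavy chain across load, flow-through and eluate, since spare light chain could make good capture look bad. Only a substantial loss of intact antibody justifies moving to G. The evidence is limited and does not establish equal yields, so this check matters.
5. I will look for roughly 50 and 25 kDa bands under reducing conditions. The bat heavy chain may run a little above the human one, and its light chain a little below. On size exclusion, the roughly 145 kDa bat antibody should elute alongside its human partner.
6. I will test the anti-bat secondary against the construct itself before running the lysozyme ELISA, as these reagents vary.

If the bat curve plateaus somewhat lower, I won't blame the column on that basis alone. Using different secondaries could produce that difference.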